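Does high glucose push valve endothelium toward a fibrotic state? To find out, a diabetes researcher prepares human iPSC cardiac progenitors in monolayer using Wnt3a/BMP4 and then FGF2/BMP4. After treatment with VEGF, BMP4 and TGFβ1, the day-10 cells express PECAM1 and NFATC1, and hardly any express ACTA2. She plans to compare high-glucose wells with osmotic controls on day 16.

**Does her staining qualify the cells?**

No. Cells made this way can turn mesenchymal spontaneously by day 16, masking a glucose effect.

**What should she change?**

She should drop BMP4 and TGFβ1 from specification, using E6 with just 100 ng/mL VEGF, and continue that dose in both groups.

**How will she know it worked?**

Her day-16 controls should preserve their day-10 shape, PECAM1 and nuclear NFATC1, unlike wells induced with FGF2 and TGFβ1. She must check this herself, because outcomes and timing vary between labs.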